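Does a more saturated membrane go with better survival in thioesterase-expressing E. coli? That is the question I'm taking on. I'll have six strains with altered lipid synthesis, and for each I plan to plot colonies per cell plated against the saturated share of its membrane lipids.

I should recount every strain until its colony number stops increasing. That means one night at 37°C on antibiotic-free LB, then room temperature, with four further nights set aside. Under those conditions, some fatty acid producers apparently need about five days and a close relative only two. If my six differ like that, an overnight plot would mix survival with speed of appearance. One can't stand in for the other, as a late strain may be much more viable or no better. Only settled counts will go on my plot.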